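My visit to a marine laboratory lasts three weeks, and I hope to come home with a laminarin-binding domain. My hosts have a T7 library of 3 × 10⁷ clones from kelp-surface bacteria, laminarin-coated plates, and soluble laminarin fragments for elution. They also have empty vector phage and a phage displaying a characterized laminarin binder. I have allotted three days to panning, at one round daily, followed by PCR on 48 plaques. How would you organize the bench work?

Reserve eight days for panning before you book anything else. Sugar-binding phage may improve their odds only 10- to 15-fold with each day's selection and growth. By day three, a clone represented once in your library would be around one in 9,000 or scarcer, and your PCR screen would miss it over 99% of the time.

To budget the days, use n = log[0.11 / (f/(1−f))] / log(E). Here f is the initial fraction, E is the daily enrichment, and 0.11 is the odds corresponding to 10%. Your numbers give roughly six.

Your actual E could differ, as the estimate has a narrow basis. In separate wells, pan the characterized binder diluted into empty phage at 10⁻⁴, 10⁻⁶ and 3 × 10⁻⁸. Track it by plaque PCR and revise the calendar accordingly.

Load about 10¹¹ library phage overnight at 4°C initially, then bind for two hours at 37°C in later rounds. Wash six times with Tween and three without, and keep every lysate. Spend the remaining time sequencing repeated inserts and starting protein binding tests.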